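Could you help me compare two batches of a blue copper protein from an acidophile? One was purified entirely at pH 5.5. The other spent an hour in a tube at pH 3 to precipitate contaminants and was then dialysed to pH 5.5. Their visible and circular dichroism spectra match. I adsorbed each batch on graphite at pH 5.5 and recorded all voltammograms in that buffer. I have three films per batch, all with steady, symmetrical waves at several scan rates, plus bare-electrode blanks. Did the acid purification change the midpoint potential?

A film's wave comes only from molecules that remain electroactive on the surface, which solution spectra cannot guarantee. This matters when a protein meets acid while on an electrode. It can then lose its wave permanently at a pH it tolerates in solution, probably because the surface distorts it, and the usable pH range has to be established on that surface.

Your protein met the acid in a tube and was back at pH 5.5 before it touched graphite. Every film then stayed at that pH and gave a steady wave. There is no acid limit on the electrode to establish for this question, so make the ordinary comparison.

1. Confirm that the blanks have no peaks in the region of interest, and subtract a baseline from each protein scan in the same way.
2. Read the oxidation and reduction peak potentials, Epa and Epc, and calculate the midpoint as Em = (Epa + Epc)/2.
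3. Use the slower scans, where the peaks lie close together, and check that Em does not drift with scan rate.
4. Put all values on the same reference scale, using your reference electrode's calibrated potential at the working temperature.
5. Take one value per film, since repeated scans of a film are not independent replicates. Calculate each batch's mean and standard deviation, s.
6. Subtract one mean from the other. The standard error of this difference is √(s₁²/3 + s₂²/3). If the batches have similar scatter, the 95% confidence interval extends about 2.8 standard errors either side.

If the interval includes zero and is narrower than any shift you would care about, report that the batches agree within that precision. If it excludes zero, they differ, although you would need repeat preparations to separate the acid treatment from ordinary batch variation.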